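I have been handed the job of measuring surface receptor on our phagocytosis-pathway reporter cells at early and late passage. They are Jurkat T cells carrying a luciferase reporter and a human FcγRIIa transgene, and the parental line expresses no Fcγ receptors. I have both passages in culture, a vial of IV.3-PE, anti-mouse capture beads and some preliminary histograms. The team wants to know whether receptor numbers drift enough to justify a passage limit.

First I need to decide whether everything IV.3 binds here will be FcγRIIa. At the concentrations needed for counting, it can also bind FcγRIIb. If these cells had both, I would put unlabeled, aglycosylated 2B6 into every measurement tube beforehand, at 10 µg/mL for about 15 minutes. Neither an ordinary Fc block nor background subtraction would do that job.

But the parental line has no Fcγ receptors, and the only one introduced is IIa. There is no IIb to contribute, so I will use the usual stain without 2B6.

1. I will titrate IV.3-PE on the brighter passage and on the beads, then choose a concentration that saturates both. A plateau on beads alone would not tell me that the cells are saturated.
2. I will wash both passages and hold them on ice in azide-containing buffer to keep surface receptor numbers steady.
3. I can keep our usual Human TruStain FcX, after comparing tubes with and without it to confirm that detection is unaffected.
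4. I will stain for about 20 minutes with IV.3-PE and wash cold. Each passage gets a viability stain and a matching control lacking only IV.3.
5. On every run, I will stain beads with the same IV.3 concentration and acquire them at the same PE settings.
6. I will fit log capacity against log fluorescence, convert the sample and control readings, and subtract the converted control.

My report will compare antibody-binding sites per cell across replicate cultures. I will note that bivalent binding means the true receptor count could be up to double.

If someone asks for primary leukocytes as a comparison, I will have to revisit the blocking. Other groups disagree about how much IV.3 cross-reacts, so I would check whether 2B6 clears the B-cell signal and leaves the monocyte signal intact.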